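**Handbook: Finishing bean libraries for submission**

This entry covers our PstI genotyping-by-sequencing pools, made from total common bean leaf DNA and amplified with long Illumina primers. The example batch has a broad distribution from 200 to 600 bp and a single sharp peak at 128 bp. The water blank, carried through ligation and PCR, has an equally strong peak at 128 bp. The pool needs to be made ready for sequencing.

Most people would first remove the short peak as adapter dimer, and here that is correct.

1. Read the blank before cleaning up. Mitochondrial DNA becomes the likely source when total bean DNA gives a dominant product near 90 bp that is missing from water, apparently because the primers partially anneal to it. This peak forms without any plant DNA, so it comes from the reagents. It also falls within the 125 to 130 bp expected for amplified adapter dimer.

2. Gel-select the pool at about 200 to 500 bp. Adapter dimers cluster efficiently on the flow cell and would waste reads.

3. Run another trace. Repeat the selection if the peak persists, since some dimer can travel with larger fragments.

4. Quantify the cleaned pool and submit it. Any earlier concentration included dimer and overstates the usable library.

5. Keep the usual extraction and PCR program, because removing organelle DNA cannot prevent a reagent product. If dimer recurs, titrate the adapters downward so that fewer are left to ligate to each other.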